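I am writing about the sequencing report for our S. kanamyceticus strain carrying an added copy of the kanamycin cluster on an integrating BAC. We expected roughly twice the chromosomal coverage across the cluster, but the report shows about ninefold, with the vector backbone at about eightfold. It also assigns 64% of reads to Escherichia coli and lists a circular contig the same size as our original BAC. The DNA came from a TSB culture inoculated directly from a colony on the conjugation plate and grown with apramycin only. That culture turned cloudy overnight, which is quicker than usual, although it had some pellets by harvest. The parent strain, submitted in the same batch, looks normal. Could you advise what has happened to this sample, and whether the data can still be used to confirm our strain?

Your sample almost certainly contains the E. coli conjugation donor, still carrying the BAC. Donor cells can survive on the conjugation plate, and the BAC makes them apramycin resistant, so they grew rapidly in TSB alongside your Streptomyces. That explains the overnight cloudiness, the E. coli reads and the circular contig. The coverage fits too: about eight parts come from BAC sequence and one from the native cluster.

The data cannot establish copy number or the integrity of the added cluster, because donor and integrated BAC reads are mostly indistinguishable. Filtering out E. coli chromosomal reads will not fix that. You may still confirm integration by mapping to the predicted integrated sequence and looking for several reads spanning each of attL and attR. These would show that at least some cells carry the insertion, although their absence means little at low depth.

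For full confirmation, I would do the following:

1. Streak the exconjugant for single colonies twice on agar containing your usual apramycin concentration plus nalidixic acid at 25 µg/mL. Take two or three independent exconjugants through in parallel.

2. Check for surviving donor on LB agar and in LB broth without nalidixic acid at 37 °C for one to two days. If it persists, dilution plate spores or fragmented mycelium and pick well separated colonies.

3. Confirm both junctions by PCR, using the parent and purified BAC as negative controls. A PCR for an E. coli gene such as uidA should be negative, and your old DNA makes a convenient positive control.

4. Grow a fresh culture, check it for rods under the microscope, and resequence. Expect about twofold coverage over the cluster and onefold over the backbone. Only if excess coverage persists in clean DNA would I investigate tandem integration or amplification.

Any glycerol stock made from the original culture will also be mixed, so replace it from the purified clone.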